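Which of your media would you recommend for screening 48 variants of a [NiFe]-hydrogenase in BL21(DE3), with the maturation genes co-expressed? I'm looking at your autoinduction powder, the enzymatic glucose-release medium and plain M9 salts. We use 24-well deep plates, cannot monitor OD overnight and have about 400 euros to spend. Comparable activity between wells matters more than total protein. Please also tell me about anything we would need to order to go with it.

I would choose the enzymatic glucose-release medium, supplemented with nickel and iron. Slow feeding keeps wells at similar growth rates and limits acidification, so induction timing is forgiving and needs no overnight readings. Autoinduction is the cheaper runner-up, but wells induce at different times and aeration affects the result. Plain M9 is mainly worthwhile for isotope labelling.

You will also need nickel chloride, since BL21 imports nickel poorly and standard trace mixes may not supply enough. Add ferric ammonium citrate, IPTG, breathable seals, your antibiotics, and lysozyme and nuclease to the order, and check that the glucose-releasing enzyme is included. Triplicates with controls take about eight plates and 500 mL, so buy a litre to cover a pilot and repeats. The basic supplements are inexpensive, but check the total against current prices before committing your 400 euros.

1. Run a wild-type pilot with 1, 5, 30, 100 and 300 µM nickel, and take the lowest concentration that gives full activity. The best dose varies between systems and labs, so check it in the medium you will screen in. Some need about 100 µM, while in others 1 µM is enough in minimal medium and more can lower activity.
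2. Grow precultures from fresh colonies for 6 to 8 hours, then inoculate 2.5 to 3 mL per well to an OD of about 0.1. Grow overnight at 30 °C and about 250 rpm with a 25 to 50 mm throw.
3. Next morning, add 0.1 mM IPTG, the nickel and 100 µM iron from freshly prepared stocks, along with more release enzyme as the instructions direct. Express for 24 hours at 18 to 25 °C. Skip any optional booster initially, as extra protein can outrun maturation.
4. Read the final OD, freeze the pellets and lyse them identically. Normalise activity to total protein, then check hits against the amount of hydrogenase by blot or small-scale purification.

Put wild type and a control lacking the hydrogenase genes on every plate, and place replicates on different plates. Keep volumes and seals identical and humidify the shaker, because differences in oxygen and evaporation can easily pass for differences between variants.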